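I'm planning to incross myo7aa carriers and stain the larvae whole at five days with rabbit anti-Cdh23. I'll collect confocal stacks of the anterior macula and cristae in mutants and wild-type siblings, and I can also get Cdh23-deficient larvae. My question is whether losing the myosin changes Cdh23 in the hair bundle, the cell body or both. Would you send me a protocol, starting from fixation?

Build the experiment around the cell body, your faintest compartment. A fluorophore-conjugated secondary labels bundles in both genotypes but leaves cell bodies blank in both. The bundles reassure you while the phenotype stays hidden, since you can't see a loss from an already blank compartment. Biotinylated secondary, avidin-biotin-peroxidase complex and fluorescent tyramide together reveal the wild-type pool and its drastically reduced staining in mutants.

Carry your deficient larvae and a no-primary sample through these steps too.

1. Fix for 48 hours in PBS containing 4% paraformaldehyde, 4% sucrose and 0.15 mM CaCl2, then wash.
2. Permeabilize in PBS with 5% Tween-20 for 9 hours, and refix for 20 minutes.
3. Block for 2 hours or more with 10% goat serum and 10% BSA in PBST (PBS with 0.01% Tween-20).
4. Leave in primary at 1:500 overnight at 4°C.
5. Give five 30-minute PBST washes, refix for 20 minutes, rinse and block again.
6. Leave in biotinylated anti-rabbit at 1:250 overnight at 4°C, and repeat the five washes.
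7. Mix Vectastain Elite A and B, each at 1:100 in block, 20 minutes ahead. Apply for 25 minutes, then give at least four 5-minute washes.
8. Develop for 20 minutes in fluorescent tyramide diluted 1:50 in prewarmed amplification buffer.
9. Stop in cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20, and wash.

Check that the signal drops in both controls before interpreting it. Amplified brightness won't give you a fold change in protein. Nor will it explain the phenotype: slower transport and reduced production or survival of Cdh23 all remain possibilities.

Run both genotypes through this amplified protocol with identical development, and score bundles and cell bodies separately in each sensory patch.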